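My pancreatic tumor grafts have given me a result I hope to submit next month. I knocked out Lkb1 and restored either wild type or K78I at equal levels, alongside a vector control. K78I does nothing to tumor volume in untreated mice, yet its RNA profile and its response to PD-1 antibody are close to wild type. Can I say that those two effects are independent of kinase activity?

People usually equate K78I rescue with kinase independence, but this "dead" allele reportedly retains roughly 10% activity. That could sustain transcription and PD-1 blockade sensitivity while falling short for growth suppression.

Repeat the comparison with inactive D194A at equal protein levels, and claim independence only for effects it also rescues. Expect its RNA profile to resemble the knockout. Its treatment response is less certain, so measure it. If you submit first, call K78I hypomorphic, say that the results fit different activity thresholds, and state that excluding scaffolding requires an inactive allele.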